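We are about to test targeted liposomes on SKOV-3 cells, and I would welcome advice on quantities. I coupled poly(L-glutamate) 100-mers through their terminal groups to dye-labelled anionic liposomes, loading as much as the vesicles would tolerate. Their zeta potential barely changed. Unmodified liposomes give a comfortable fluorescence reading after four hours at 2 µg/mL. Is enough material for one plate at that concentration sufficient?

Your chains are attached by one end at maximum loading, so they probably form a shielding brush. Despite the unchanged charge, association could fall about tenfold below unmodified liposomes, whereas the same polymer adsorbed over poly(L-arginine) can raise it tenfold. Budget for 20 µg/mL, plus a pilot at 2, 6, 20 and 40 µg/mL beside unmodified particles at 2. Choose the dose that matches their background-subtracted, brightness-corrected signal. That control matters because the evidence covers only one ovarian line, and other grafts differ: anchored hyaluronan can improve uptake in CD44-rich liver cancer cells.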